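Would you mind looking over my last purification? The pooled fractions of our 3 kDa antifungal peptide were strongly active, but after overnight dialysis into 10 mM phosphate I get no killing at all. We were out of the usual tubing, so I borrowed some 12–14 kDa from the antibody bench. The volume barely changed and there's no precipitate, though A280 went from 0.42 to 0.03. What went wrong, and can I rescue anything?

Your peptide almost certainly went through the tubing. A 12–14 kDa membrane lets a 3 kDa peptide escape overnight, which fits a 93% fall in A280 without dilution or precipitation. If you still have the dialysis buffer, save it, because much of the peptide should be recoverable.

1. Chill all the outside buffer, including earlier changes, and keep the bag and its contents. The buffer will probably be too dilute for a useful A280 reading.
2. Acidify the buffer with TFA to pH 2 to 3, starting at 0.1%. Wet a C18 cartridge with acetonitrile and equilibrate with 0.1% TFA. A 1 g cartridge is a reasonable start for a litre or so.
3. Load at about 5 mL/min, keeping the flow-through. Wash with 10 mL of 0.1% TFA, then elute with 5 to 10 mL of 60% acetonitrile in 0.1% TFA, followed by a separate 80% step.
4. Dry the eluates in low-bind tubes and redissolve in a little water before diluting into 10 mM phosphate. Check the pH, A280 and killing, alongside a buffer blank taken through the same steps. Confirm the mass if you can.

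If you have several litres and the peptide is cationic, cation exchange is easier. Load the unacidified buffer straight onto an SP column, elute with 0.5 to 1 M NaCl and desalt on C18, since salt can mask killing.

If the buffer has gone, concentrate the bag contents on a small C18 cartridge, but expect at most about 7% of the starting material. Rinsing the membrane with 50% acetonitrile in 0.1% TFA may release a little more. Check the side fractions from your purification too, as they may now be your best source.

Next time, desalt on C18 or use 0.5 to 1 kDa tubing, since even 3.5 kDa tubing and 3 kDa spin filters can leak a peptide this size. Keep the outside buffer until you've confirmed activity.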